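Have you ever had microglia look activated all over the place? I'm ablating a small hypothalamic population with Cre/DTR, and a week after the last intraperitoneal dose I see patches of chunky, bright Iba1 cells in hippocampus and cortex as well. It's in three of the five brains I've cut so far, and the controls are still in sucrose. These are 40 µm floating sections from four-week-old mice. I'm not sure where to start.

Start by cutting the controls and staining them alongside an affected and an unaffected brain, using the same solutions. My best bet is real microglial activation around off-target cell death, but you can't separate that from a toxin or processing effect yet.

Systemic diphtheria toxin reaches the brain, and with a lox-stop DTR allele, any cell that expressed Cre during development can stay sensitive. Variable recombination could explain three brains out of five. Stain neighbouring sections for NeuN, GFAP and DTR (anti-HB-EGF), or check a reporter cross at the dosing age. Faint labelling can disappear with age and little receptor is needed for killing, so a negative endpoint reporter doesn't clear a region. Neuron loss or recombination in those regions supports off-target death, although DTR-positive cells may already be gone, and caspase-3 may be negative a week on. The fix is local toxin or a Cre-dependent viral DTR in Cre-only mice. Genotype for the recombined allele too, to catch germline or early recombination.

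Next is toxicity independent of Cre, in which case toxin-treated Cre-negative mice should have patches too. Check doses, lot and weight records, then titrate down. Also ask whether anyone saw seizures or marked weight loss, because hypothalamic ablation can make mice ill, and seizures activate microglia in hippocampus and cortex.

The third possibility is uneven perfusion or staining. While the controls sink, see whether each patch continues through neighbouring sections. If it doesn't, or it follows folds, restain with fewer sections per well and good agitation. Retained blood in the patches points to poor perfusion. Real activation should show enlarged cell bodies, short processes and increased CD68, so don't judge by brightness alone.

If your controls only received saline, add toxin-treated Cre-negative littermates next time, and collect brains for cleaved caspase-3 from two days after the first dose to the endpoint, daily if you can, since off-target death may be late and brief. Until this is settled, hold off attributing any phenotype to the hypothalamic cells.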